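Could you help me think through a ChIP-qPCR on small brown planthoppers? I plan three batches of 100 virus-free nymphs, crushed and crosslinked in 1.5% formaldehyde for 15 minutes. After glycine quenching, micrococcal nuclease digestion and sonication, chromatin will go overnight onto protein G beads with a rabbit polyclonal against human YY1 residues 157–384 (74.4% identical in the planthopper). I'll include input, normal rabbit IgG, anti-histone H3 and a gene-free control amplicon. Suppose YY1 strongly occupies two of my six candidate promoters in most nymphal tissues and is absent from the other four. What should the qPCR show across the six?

The main question is whether an antibody against human YY1 will capture the crosslinked planthopper protein. Failure would require nearly all its useful epitopes to be changed or masked. At 74.4% identity over 228 residues, about 170 positions are shared, and conservation in YY1 is concentrated in blocks, notably the zinc fingers, so several intact epitopes are likely. DNA contact and formaldehyde may hide some, but a polyclonal offers multiple chances of capture, and 1.5% for 15 minutes is reasonable for crushed insects. Reduced recovery is more plausible than complete failure. The H3 control checks the chromatin and procedure, though not YY1 recognition itself.

Whole nymphs could also dilute a signal confined to a rare tissue. Here occupancy is strong in most tissues, so that dilution should be small. Nuclease overdigestion could cost some exposed promoter DNA, but ordinary digestion to fragments of a few hundred base pairs, with short amplicons over the sites, should leave ample template.

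The qPCR should therefore show the two occupied promoters clearly enriched, as percent input, over both IgG and the gene-free region in all three batches. A rough expectation is severalfold or more, equivalent to two or more cycles earlier than IgG, with the exact size depending on the antibody. The other four should sit near the gene-free background, provided they are not within a fragment's length of a bound site. H3 should be recovered well above IgG at all six, possibly less at nucleosome-depleted promoters.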